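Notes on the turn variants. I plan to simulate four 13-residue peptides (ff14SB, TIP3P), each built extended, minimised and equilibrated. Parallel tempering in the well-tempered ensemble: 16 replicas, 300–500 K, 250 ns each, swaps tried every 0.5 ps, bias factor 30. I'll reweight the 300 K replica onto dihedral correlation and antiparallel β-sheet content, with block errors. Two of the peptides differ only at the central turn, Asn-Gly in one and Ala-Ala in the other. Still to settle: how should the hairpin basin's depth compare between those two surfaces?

Your β-sheet coordinate responds to pairs of backbone segments resembling ideal antiparallel strands, while dihedral correlation reports similarity between neighbouring torsions. An extended chain can score well on the latter, but it needs to fold back to score on the former. If no hairpin formed, the population would sit at low sheet content. A misregistered hairpin could give a similar signal to the intended one, so inspect the basin's hydrogen bonds, especially for Ala-Ala. Such structures would need to be very stable to erase the turn's effect, which is unlikely with identical strands.

Incomplete sampling could also make a basin artificially shallow or deep. However, you have 4 µs in total per peptide, with hot replicas and enhanced energy fluctuations helping barrier crossing, which is reasonable for 13 residues. Both start extended, so neither is given a hairpin. I'd expect residual errors of roughly 1–2 kJ/mol, probably smaller than the substitution's effect. Repeated folding and unfolding in the demultiplexed trajectories would confirm that your block errors are meaningful.

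The sequence effect has a clear basis. Asn and Gly readily adopt the positive φ angles of a type I′ turn, which matches the twist of a hairpin. Alanine pays a penalty for those angles and favours competing helical conformations.

I'd expect the Asn-Gly hairpin basin to be deeper, by very roughly several kJ/mol, with Ala-Ala showing a shallower basin or just a shoulder. Compare each basin's integrated population with its own unfolded ensemble, since the surfaces have arbitrary zeros.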